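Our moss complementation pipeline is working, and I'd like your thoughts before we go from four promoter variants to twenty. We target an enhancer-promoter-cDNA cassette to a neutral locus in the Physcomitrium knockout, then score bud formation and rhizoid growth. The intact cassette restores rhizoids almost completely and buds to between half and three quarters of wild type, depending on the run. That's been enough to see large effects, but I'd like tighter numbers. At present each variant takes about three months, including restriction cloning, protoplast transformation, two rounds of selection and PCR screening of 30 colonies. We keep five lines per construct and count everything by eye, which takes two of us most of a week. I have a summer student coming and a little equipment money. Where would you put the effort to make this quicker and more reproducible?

I'd put most of the effort into standardising and imaging the bud assay, since run-to-run variation will limit what twenty variants can tell you. Keep scoring rhizoids separately, as variants may affect the two differently.

Before building all twenty, check why bud rescue is incomplete. If your enhancer is closely trimmed, compare it with a version carrying a couple of kilobases of native flank on each side, and build on whichever comes closest to wild type for both traits. Length may not matter at your locus, but a barely sufficient cassette can make a dispensable motif look essential.

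Start from equal spots of blended, seven-day-old protonema, using one batch of medium, fixed agar volumes and randomised shelf positions. Include wild type, knockout and the same intact-cassette line in every run, and analyse with run as a block and line as the replicate. Try a timed induction with around 1 µM BAP, which synchronises budding, but check that it doesn't mask your phenotype.

Spend the money on a stereomicroscope camera with fixed lighting. The student can build an ilastik or Fiji workflow for buds per unit plant area, validated against blinded manual counts. Even clicking through photographs frees you from scoring everything live.

Add copy number qPCR, because targeted insertions in moss are often tandem arrays that pass junction PCR. Three single-copy lines should serve you better than five uncharacterised ones.

For speed, move to Golden Gate or buy the variants as synthetic fragments, and screen crude lysates in 96-well plates. Cas9 cutting at the neutral locus should reduce screening, but pilot it on one construct first. Regeneration won't get much faster, so stagger batches of five to seven, starting the enhancer comparison now so the student has lines to image.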